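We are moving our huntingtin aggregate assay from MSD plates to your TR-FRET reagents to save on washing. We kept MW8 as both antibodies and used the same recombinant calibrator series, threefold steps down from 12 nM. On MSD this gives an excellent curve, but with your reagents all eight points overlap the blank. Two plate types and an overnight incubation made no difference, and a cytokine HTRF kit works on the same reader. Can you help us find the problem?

Your calibrators are most likely too dilute. With MW8 as both antibodies, TR-FRET needs tens of nanomolar aggregate in monomer equivalents, whereas MSD reaches picomolar levels. This is probably because MSD only needs both antibodies on the same aggregate and washes background away, while TR-FRET needs the labels within about 10 nm and is read against unbound label.

The limit varies with labelling, reader and aggregate structure, so titrate twofold from a few micromolar to about 20 nM final. Use 3.3 ng terbium donor and 33 ng d2 acceptor per 20 µl, and read after an hour. Your limit is the concentration giving the blank mean plus three standard deviations. Work high in the proportional region, probably around 500 nM, and keep MSD for samples that aren't well above the limit.

If that series is flat too, add unlabelled anti-mouse IgG to your two conjugates, at roughly 1 to 30 nM, to bridge them. A signal shows that the labels work, though not that MW8 still binds. Then work through these causes:

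- If bridging works, spacing may be the problem. Try MW8 with 4C9 in both label orientations, provided your calibrator contains the human proline-rich region, but don't expect MSD sensitivity.
- The antibody concentrations may be wrong, since excess antibody raises background and both conjugates compete for one epitope. Cross-titrate donor at 0.3 to 3 nM against acceptor at 3 to 30 nM, using blank and 500 nM calibrator.
- Labelling may have failed or damaged MW8. If bridging fails, or either conjugate cannot compete with your MSD detection antibody, relabel at a lower ratio in amine-free, BSA-free buffer.

Should everything stay flat, send us the raw counts for both channels, your buffer recipe and the labelling details.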